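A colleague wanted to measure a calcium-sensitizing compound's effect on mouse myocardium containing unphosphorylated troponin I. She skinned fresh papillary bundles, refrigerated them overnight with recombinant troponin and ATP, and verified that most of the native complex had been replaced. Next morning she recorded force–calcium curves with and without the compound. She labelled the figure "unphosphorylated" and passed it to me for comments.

That label needs checking. Troponin I may be carrying close to 1 mol Pi/mol, probably because the bundles' own kinases kept working during refrigeration. This expectation rests on limited rat work, so she should run a Phos-tag blot. Unless phosphorylation is already low, she should repeat the experiment, dephosphorylating after exchange. That means rinsing away ATP and EGTA, giving 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for an hour at room temperature, washing into relaxing solution and measuring straight away. Her legend should note that other proteins lose phosphate too.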